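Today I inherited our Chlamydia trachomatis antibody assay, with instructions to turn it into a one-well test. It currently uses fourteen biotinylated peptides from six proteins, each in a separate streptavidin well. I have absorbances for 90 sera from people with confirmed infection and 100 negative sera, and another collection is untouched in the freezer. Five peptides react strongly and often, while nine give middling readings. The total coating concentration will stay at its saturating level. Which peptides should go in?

Choosing whatever covers the most sera in the spreadsheet would mislead me. A mixed well typically reads below the serum's best individual well. Among N equimolar peptides, a given neighbor is identical only about 1/N of the time, which probably leaves more antibodies holding by one arm and washing off. That mechanism is unproven, but excess antigen is no guarantee against the loss.

Peptide strength matters most. I should allow for losing around five points of sensitivity with strong peptides, and possibly twenty or more with moderate ones.

1. I will rank all fourteen by signal and by how often they are recognized, giving little credit for positives barely above the cutoff.
2. My first mixture will hold the five strong peptides, each at one fifth of the total. Ideally they represent several proteins.
3. I will run mixtures and individual peptides on the same sera with one conjugate and substrate, including weak reactors and sera recognizing only one peptide. Each serum's no-peptide background gets subtracted. Each mixture gets its own cutoff from the negatives, since pooling can raise that too.
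4. For each positive serum, I will calculate retention = mixed signal / highest individual signal. A serum is at risk if its best signal is below the mixture's cutoff divided by typical retention. If retention were one half, it would need twice the cutoff. Weak reactors get a separate retention estimate.
5. I will try the nine middling peptides one at a time. Every addition dilutes the strong five, so it stays only if positives gained outnumber positives lost at matched specificity.
6. I will confirm sensitivity on the untouched collection, against both separate wells and the best single peptide. If the loss is unacceptable, we keep separate wells or seek stronger epitopes.

Experience with small mixtures varies between labs, and blends of strong and moderate peptides are poorly characterized. I will quote a sensitivity only after measuring ours.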